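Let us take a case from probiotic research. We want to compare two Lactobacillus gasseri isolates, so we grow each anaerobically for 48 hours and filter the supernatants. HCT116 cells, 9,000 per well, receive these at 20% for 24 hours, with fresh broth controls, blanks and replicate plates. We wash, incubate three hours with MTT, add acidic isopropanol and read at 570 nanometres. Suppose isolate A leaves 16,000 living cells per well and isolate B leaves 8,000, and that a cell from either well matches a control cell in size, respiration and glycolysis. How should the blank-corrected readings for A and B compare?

We expect A to read about twice as high as B, since twice as many living cells should make roughly twice as much formazan. MTT measures dye reduction, though, so we might wonder whether the supernatants change how much each cell reduces. To distort the ratio, one would have to leave its cells larger or more metabolically active than the other does. Here both sets match the controls in size, respiration and glycolysis, so we have no reason to expect different yields per cell. We also wash away the supernatants before adding the dye. The signal therefore follows cell number, and A's blank-corrected absorbance should be about double B's.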